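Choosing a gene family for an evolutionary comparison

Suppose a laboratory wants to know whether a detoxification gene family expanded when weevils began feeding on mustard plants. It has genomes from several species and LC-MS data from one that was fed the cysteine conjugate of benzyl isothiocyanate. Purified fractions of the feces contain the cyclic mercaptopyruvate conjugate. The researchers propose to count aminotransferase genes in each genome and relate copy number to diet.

Such fractions are the result of both metabolism and handling. Transamination can yield the cyclic conjugate, called the hydroxy form, by removing the cysteine nitrogen. However, the same compound can arise spontaneously during purification from a 4-amino analogue that retains this nitrogen and points toward oxidation instead. The laboratory could therefore count the wrong genes. Of the following steps, examining crude extract and tracing the nitrogen matter most.

1. Analyze fresh extract before cleanup, with precursor-free diet controls. For the benzyl compounds, the calculated [M−H]⁻ values are 268.011 for the hydroxy form and 267.027 for the amino form, which should elute earlier on reversed phase.

2. Repeat the measurement after every purification stage, and reinject the amino fraction at intervals. Conversion appears as one peak declining while the other rises.

3. If material is needed for NMR, extract freeze-dried feces with pure water, wash out any co-eluting nitrile with dichloromethane, proceed straight to preparative HPLC and freeze-dry. Some conversion will persist.

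4. Feed the [¹³C₃,¹⁵N]cysteine conjugate, since carbon labels cannot follow nitrogen. Expect shifts of four daltons for the amino form and three for the hydroxy form. Both then have nominal m/z 271 and must be distinguished by retention time.

5. Check for co-eluting cysteine conjugate, which shares a nominal mass with the amino form's ³⁴S isotopologue (269 unlabeled, 273 labeled).

6. Follow both products in tissue extracts while varying oxygen and keto acid supply. Retained ¹⁵N favors amino-oxidizing families, such as L-amino acid oxidases. Choose aminotransferases if turnover needs a keto acid and the amino form is missing even from fresh samples and brief incubations.

Treat the choice as provisional. The underlying evidence concerns sulforaphane in one beetle species, with no enzyme identified. The share of hydroxy form made in the animal is unknown, and both routes may operate.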